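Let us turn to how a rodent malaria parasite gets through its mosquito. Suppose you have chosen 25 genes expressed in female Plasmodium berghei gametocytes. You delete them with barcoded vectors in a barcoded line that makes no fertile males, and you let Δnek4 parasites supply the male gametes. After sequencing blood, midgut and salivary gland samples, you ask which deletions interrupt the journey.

Usually, people approve the parent line because it behaves well in blood, but blood cannot reveal defects that follow fertilization. With two barcodes per mutant, the parent's should supply half the reads. Δmap2 does so dependably in mice, yet slips lower and varies widely in oocysts and sporozoites, muddying your comparisons. So divide parent reads by parent plus target reads, in each replicate, at each stage. If mosquitoes bring a decline or extra scatter, switch parents. Begin with Δhap2 and, because the evidence is sparse, test it through to the glands yourself.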